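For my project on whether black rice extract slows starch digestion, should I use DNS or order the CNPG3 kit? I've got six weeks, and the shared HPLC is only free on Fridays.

Use DNS with real starch, and confirm the main result by HPLC. CNPG3 is a small artificial substrate, so it can miss effects that depend on the extract binding starch. DNS does respond to the extract's colour, sugars and polyphenols, but matched blanks usually handle that.

1. In week one, set up porcine pancreatic amylase in 20 mM phosphate, pH 6.9, with 6.7 mM NaCl. Use freshly boiled and cooled 1% starch, and find an enzyme level that stays linear for ten minutes, starting near 1 U/mL.
2. Preincubate 100 µL each of enzyme and extract for ten minutes at 37 °C, then add 100 µL of starch. After ten more minutes, add 200 µL of DNS, boil for five minutes, cool, add 2 mL of water and read at 540 nm against maltose standards.
3. In weeks two and three, test six doses, initially spanning 10 to 1,000 µg/mL, using three independent extracts. Include acarbose, a matched solvent control and a blank at every dose with DNS added before the enzyme. Check that acidic extract doesn't lower the pH, which would mimic inhibition.
4. In weeks four and five, measure maltose by HPLC for the control, acarbose and two extract doses. Stop these reactions by boiling without DNS, then freeze them until Friday.
5. Keep week six for repeats and writing.

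Check now that the HPLC has a sugar column and a suitable detector, such as refractive index or evaporative light scattering, because ordinary UV detection won't do. If it hasn't, following starch loss with iodine is a cheap second method, though polyphenols can bleach the colour and need their own controls.

If your extract blanks rival the digestion signal, remove free sugars on a C18 cartridge. If they remain high, run fewer doses and make HPLC your main measurement. The kit is only the better buy if you have dozens of extracts to screen or want to test direct enzyme inhibition separately.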